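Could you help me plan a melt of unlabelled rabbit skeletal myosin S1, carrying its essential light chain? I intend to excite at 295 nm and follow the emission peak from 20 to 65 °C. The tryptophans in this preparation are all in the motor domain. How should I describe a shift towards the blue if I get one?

A blue shift becomes ambiguous when the fluorophore rides on a subunit that can leave and is bluer once free, as with AEDANS on the essential light chain. Your signal comes from the motor domain itself, so a departing light chain takes no emitter with it. The shift of these tryptophans tracks that domain's unfolding.

Collect spectra at a steady heating rate, subtract buffer blanks, and find the midpoint of peak position against temperature. Describe the shift as the tryptophans entering less polar surroundings as the motor domain denatures.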